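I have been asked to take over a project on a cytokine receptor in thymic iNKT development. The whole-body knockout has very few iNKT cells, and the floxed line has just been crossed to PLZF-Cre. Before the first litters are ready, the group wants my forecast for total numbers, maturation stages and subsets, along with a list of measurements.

I am tempted to copy the knockout phenotype into my forecast, since PLZF appears just after positive selection. But that only tells me when Cre production begins. Excision can trail through later stages, miss some cells and leave old receptor on the rest. That is how Il2rb can be required in germline knockouts yet give normal iNKT populations with this driver. What I most need to know is when my protein disappears.

First, I will run a pilot measuring excision in stages 0, 1, 2 and 3. A reporter within the floxed allele would be best. Failing that, I will genotype sorted cells.

Second, I will stain deleted cells at each stage and divide their background-subtracted intensity by that of controls at the same stage. This decides my forecast. I will predict a germline-like defect only if most cells are without receptor before they need it. If they keep it through that step, near-normal populations are plausible.

Third, I will compare deleted and undeleted cells in each thymus. If deleted cells become scarcer as they mature, escapees are probably being favoured. If they become commoner, deletion is probably continuing and tolerated.

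Fourth, I will check a downstream target and cytokine-induced STAT phosphorylation. I must not read a lower survival protein level as cell loss, since Bcl-2 can drop while iNKT numbers hold.

Fifth, I want germline knockouts alongside, with conventional thymocyte development checked. If they develop autoimmunity, as Il2rb nulls do, I will use them young, at four to six weeks for that gene. CD4-Cre is an earlier option, but it needs separate validation and also affects regulatory T cells.

A normal result would show only that the achieved loss is tolerated. Leftover receptor might still signal, or its job might be finished. The precedent rests on one driver and one allele, so my pilot could still reveal rapid loss and a strong phenotype.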